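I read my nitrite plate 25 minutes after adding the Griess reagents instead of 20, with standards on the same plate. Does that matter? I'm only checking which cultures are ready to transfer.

No, that's fine. The Griess color is essentially fully developed by 20 minutes and stays stable well beyond 25, and your standards had the same extra time. Use the readings as they are and transfer the cultures that meet your usual threshold.

If a culture reads above your top standard and you need an actual concentration, dilute a fresh aliquot in medium and assay it again.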